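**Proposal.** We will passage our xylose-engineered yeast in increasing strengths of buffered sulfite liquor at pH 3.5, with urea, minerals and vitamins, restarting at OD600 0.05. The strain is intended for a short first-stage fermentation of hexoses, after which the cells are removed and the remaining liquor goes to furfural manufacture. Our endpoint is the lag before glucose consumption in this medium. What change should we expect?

**Review.** I paused over the exclusive use of an economical supplement. Sparse nutrition can end growth while energy sources remain, leaving later activities unexercised. With this yeast, such passaging can yield tolerant isolates that barely touch xylose, probably because selection never extends that far. A project seeking complete sugar use should give most lines yeast extract and screen on minerals afterwards.

These lines may well leave xylose behind too. To mislead the authors, though, that failure would have to enter their endpoint, and the lag is over before the xylose phase could begin. Their process doesn't ask the yeast to consume pentoses either.

I would expect a shorter lag, by an amount that can't be forecast, since repeated growth from small inocula rewards survival and a prompt start. Proceed with every line on urea and minerals, and rank the isolates by lag against the parent.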